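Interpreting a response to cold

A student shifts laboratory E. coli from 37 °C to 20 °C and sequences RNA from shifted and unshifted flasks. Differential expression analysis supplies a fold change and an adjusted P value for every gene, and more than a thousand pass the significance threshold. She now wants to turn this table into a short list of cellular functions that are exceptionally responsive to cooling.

Each change must be judged against that gene's habitual variability, or transcriptional plasticity. Otherwise, enrichment favors pathways that always fluctuate and misses tightly regulated ones. Estimate plasticity from hundreds of diverse E. coli samples as the standard deviation of log expression, corrected for mean expression. Among significant genes, regress log10 of absolute log2 fold change on log10 plasticity by LOESS, fitting each direction separately. Run enrichment on 10^residual + 10^(mean fitted value), with the original sign restored. Check that score magnitude no longer tracks plasticity, and confirm new pathways experimentally.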